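A researcher studying spinal injury naturally assumes that a rat which drops straight off a rotating rod cannot stay on. Many, however, simply do not try. Because the task needs willingness as well as ability, zeros understate recovery. Measurements with a hidden second requirement lose real positives.

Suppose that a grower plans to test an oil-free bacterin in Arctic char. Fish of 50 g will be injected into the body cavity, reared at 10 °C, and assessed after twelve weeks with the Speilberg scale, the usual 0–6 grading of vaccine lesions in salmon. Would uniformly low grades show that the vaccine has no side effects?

Here too, one thing registers only when another is present, so absence from the record proves little. Pigment enters this scale only at grades 5–6, needing severe adhesions between organs much as the rat's ability needs effort. Rainbow trout develop pigment without adhesions even after oil-free bacterin. That char do likewise is only a suspicion, but if so, low grades would flatter the vaccine.

A rat's attempts should be recorded separately from its time on the rod, and the fish's lesions need separating too. The check is to score pigment and adhesions separately, from 0 to 3, early as well as late, against uninjected and buffer-injected char. Record abdominal fluid too, and stain tissue sections for the clotting protein fibrin, because both escape all these scores.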